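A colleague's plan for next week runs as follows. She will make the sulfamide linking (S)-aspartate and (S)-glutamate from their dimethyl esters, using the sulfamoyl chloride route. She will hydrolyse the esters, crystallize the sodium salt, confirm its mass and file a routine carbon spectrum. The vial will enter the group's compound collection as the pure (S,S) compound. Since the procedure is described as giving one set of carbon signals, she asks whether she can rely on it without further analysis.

The route is a sensible choice, but the label needs a measurement of your own. This procedure does give one set of carbon signals after purification. However, routine NMR can miss a little epimer, and diastereomers have identical masses.

The alternative oxazolidinone route can give a diastereomer mixture for this compound. The change of route is a likely, though unproven, reason for the cleaner result. Reagent, leaving group and exposure to hot base all differ, so follow the whole procedure before adjusting anything.

1. Confirm that both starting esters are enantiopure, since neither route corrects partly racemic material.
2. Reflux (S)-dimethyl aspartate hydrochloride (25.32 mmol) with sulfuryl chloride (84.40 mmol) in acetonitrile (13 mL) for 24 hours without base. Isolate the crude sulfamoyl chloride.
3. Combine that chloride (4.00 mmol) with (S)-dimethyl glutamate hydrochloride (4.39 mmol) in dichloromethane (30 mL). Cool in ice and add triethylamine (5.38 mmol).
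4. Stir for 30 minutes at room temperature, wash and chromatograph, saving some crude product.
5. Hydrolyse the ester (1.26 mmol) in THF (10 mL) with 1 M methanolic LiOH (10.0 mL) at room temperature. Acidify to pH 3, purify on C18 and crystallize as the tetrasodium salt.
6. Prepare a reference using (R)-dimethyl glutamate, keeping some as the ester and hydrolysing the rest.
7. Examine your crude ester, purified ester and final salt by HPLC or NMR. Spike a portion of each with the matching reference. This shows where the epimer appears and whether your method separates it, which is what makes a single peak meaningful.

If an epimer turns up, compare its fraction before and after hydrolysis. A rise implicates that step, while a constant fraction points further back. Register the vial as a single diastereomer once a method that resolves the pair finds only one.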